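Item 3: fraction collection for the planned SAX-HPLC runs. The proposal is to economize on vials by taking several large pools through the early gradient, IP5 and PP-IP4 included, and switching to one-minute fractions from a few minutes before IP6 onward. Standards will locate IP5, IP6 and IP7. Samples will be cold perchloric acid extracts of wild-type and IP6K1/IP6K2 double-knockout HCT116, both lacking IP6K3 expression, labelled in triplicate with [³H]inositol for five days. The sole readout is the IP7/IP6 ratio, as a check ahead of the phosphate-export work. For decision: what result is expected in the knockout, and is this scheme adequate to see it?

With IP6K3 unexpressed, deleting IP6K1 and IP6K2 removes the route to 5-IP7, the dominant IP7 isomer in these cells. Wild type should show IP7 at up to a few percent of IP6, and the knockout should fall to around background. The PPIP5Ks remain and can make a little 1-IP7, so a trace signal would not imply a failed knockout.

The lines could also differ in growth, inositol uptake or extraction yield, but these largely cancel in a ratio taken within one run, and five days of labelling should bring both pools close to steady state. IP6 itself may shift modestly in the knockout, though by far too little to mimic near-complete loss of IP7. Acid hydrolysis of the pyrophosphate is limited by cold extraction, and serious loss would show up as a missing peak in the wild type.

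Pooling sacrifices detail about IP5 and PP-IP4, which may well differ between the lines, but neither enters the ratio. Both elute before IP6, and any PP-IP4 trailing into the fine fractions would be negligible beside the IP6 counts. What matters is separating a small IP7 peak from the tail of a large IP6 peak, and that whole region is collected at one-minute intervals. The standards locate it, while switching a few minutes early allows for ordinary retention drift. Triplicates are ample for an effect this large.

Expect a clear IP7 peak in wild type and an IP7/IP6 ratio at or near the detection limit in the knockout. The collection scheme is adequate and should be approved as proposed.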